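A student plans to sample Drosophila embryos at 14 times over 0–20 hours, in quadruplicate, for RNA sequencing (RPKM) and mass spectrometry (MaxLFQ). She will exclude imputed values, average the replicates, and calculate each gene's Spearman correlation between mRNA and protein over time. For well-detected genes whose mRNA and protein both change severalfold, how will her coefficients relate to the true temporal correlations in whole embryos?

If I picture myself as one of these embryos, I keep developing through collection, washing and dechorionation, until I am frozen. That handling takes minutes, against samples roughly an hour and a half apart, so I am still close to my labelled stage. Mixed ages will blur brief early pulses, but will do so for both molecules.

Could MaxLFQ dictate the correlation? Algorithms can disagree considerably about the abundance of different proteins, but here I follow one protein through time. Its peptide response factors largely cancel, and Spearman ignores any distortion that preserves order. Errors would have to rival the severalfold changes to scramble the ranking, whereas averaged, well-detected measurements probably err by roughly 10–20%.

I also wonder about normalisation, since both methods report relative abundance. As a closed egg, I keep fairly steady total protein, although my mRNA pool shifts as maternal transcripts give way to zygotic ones. That could reorder modest changes, but should leave most severalfold trajectories recognisable.

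I therefore expect her coefficients to track the true whole-embryo correlations reasonably well, usually pulled slightly towards zero by rank swaps along plateaus. Low or negative values will mostly be real, because proteins lag behind and outlast their transcripts.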